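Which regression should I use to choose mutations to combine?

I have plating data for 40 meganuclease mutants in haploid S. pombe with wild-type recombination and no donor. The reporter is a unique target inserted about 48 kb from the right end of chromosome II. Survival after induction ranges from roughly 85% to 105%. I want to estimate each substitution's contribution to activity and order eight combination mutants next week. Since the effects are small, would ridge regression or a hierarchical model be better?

Your target is only 48 kb from the telomere, in a region the cell can do without. After a cut there, degradation can continue about 20 kb inward to a DUF999 family repeat, which recombines with another end to acquire a telomere. Almost every cell can recover, with no target left to recut. Your best and worst enzymes could thus plate equally well, and either model might simply fit counting noise. Get a usable activity measurement before ordering.

1. Confirm that no essential gene lies distal to your insertion, and locate repeats shared with other ends between it and the first essential gene inward.
2. Induce a known active enzyme and a catalytically dead one. During the first hours, run qPCR across the site, normalized to an uncut locus. Extensive cutting with normal plating shows that your current scores are unsuitable.
3. Map several survivors by PCR over tens of kilobases inward, and sequence their junctions. This healing has been characterized at just one locus, so verify it in your strain.
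4. Preferably, move the target to lys1, where essential genes lie on both sides, and avoid nearby flanking direct repeats. Verify killing, then retest all 40 mutants. Calculate survival as (induced CFU / uninduced CFU) divided by the same ratio without a site, where CFU means colony-forming units. Lower is more active.
5. If you must retain the location, add a marker on its telomere side. Induce without marker selection, recover on noninducing plates, and replica-plate. Score the fraction losing the marker minus the uninduced fraction. Check by PCR that the marker is absent, since it can also be silenced, and validate the scores against direct cutting measurements.
6. Shorten or weaken induction if the strongest mutants tie, because saturation would hide the gains you want to combine.

Then fit the substitution effects to the new scores and choose your eight.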